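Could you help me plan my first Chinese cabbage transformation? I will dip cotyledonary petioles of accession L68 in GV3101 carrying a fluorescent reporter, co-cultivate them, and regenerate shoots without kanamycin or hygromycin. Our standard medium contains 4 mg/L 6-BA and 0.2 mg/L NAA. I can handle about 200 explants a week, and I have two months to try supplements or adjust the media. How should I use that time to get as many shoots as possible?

Begin with the medium you sow on. Germinate the seed for 4–5 days on 50 µM tenoxicam, and omit it from everything that follows. In your system this yields about 40% more shoots. The obvious trial, adding that dose during co-cultivation or shoot induction, gives no gain and would persuade you to throw out a useful compound. Expect only partial recovery, since inoculation and co-cultivation cost roughly one to two thirds of the shoots.

Next, keep your 6-BA but use 0.5 mg/L NAA in both co-cultivation and shoot induction. That gives inoculated L68 about a quarter more shoots, a benefit that vanishes at 0.6 mg/L. Don't count on the two gains adding up.

For your first run, sow on tenoxicam or solvent alone, then inoculate half of each group and mock-inoculate the rest, with identical co-cultivation. After 25–30 days on induction medium, record total and transgenic shoots for each explant. Only about 2% of shoots will be transgenic, so pool several weeks' batches. Adopt tenoxicam if it beats solvent on independent transgenic shoots.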